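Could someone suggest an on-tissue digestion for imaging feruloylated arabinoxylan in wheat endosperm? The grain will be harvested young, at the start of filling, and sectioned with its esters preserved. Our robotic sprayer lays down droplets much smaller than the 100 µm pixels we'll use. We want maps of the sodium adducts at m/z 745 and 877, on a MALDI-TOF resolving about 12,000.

The usual fear is that enzyme droplets will smear the image, but yours are small enough for those pixels. I'd think more about picking a scarce molecule out of its relatives with just one measurement. Any relative giving the same reading gets mistaken for it. On blots, two nearly equal fragments of the cell-death protein gasdermin D can be measured together, overstating the one that matches the active form.

Young wheat's arabinoxylan is heavily acetylated, and xylanase by itself releases troublesome relatives at 743 and 875. Their M+2 isotopes, at roughly 10% of the parent intensity, overwhelm your targets. You could end up mapping mostly acetylation and calling it ferulate.

Combine about 5 U/mL GH11 xylanase with an acetylxylan esterase that leaves a feruloylated standard untouched. Apply them in water at 0.3 µL/mm², and hold at 40 °C in saturated humidity for three hours. Use enough esterase to erase the 42 Da ladders, and accept the maps when 745 and 877 appear without 743 and 875.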